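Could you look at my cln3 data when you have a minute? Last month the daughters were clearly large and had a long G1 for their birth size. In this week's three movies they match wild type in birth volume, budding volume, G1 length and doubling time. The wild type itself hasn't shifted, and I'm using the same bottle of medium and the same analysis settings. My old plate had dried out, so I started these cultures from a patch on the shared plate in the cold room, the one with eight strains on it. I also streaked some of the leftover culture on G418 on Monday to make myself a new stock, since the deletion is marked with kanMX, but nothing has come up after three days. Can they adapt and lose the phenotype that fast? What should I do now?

My best bet is that you picked up a different strain from the shared plate. A cln3::kanMX strain should grow on G418 within two days, and a suppressor would still carry the marker. Losing both resistance and phenotype points to a wrong or mislabelled patch, so set this week's three movies aside.

1. Streak the mutant from the −80 °C stock onto YPD for single colonies. If there is no stock, try wetting your old plate with YPD and recovering cells, since yeast often survive drying.
2. Patch a few colonies onto YPD with and without 200 µg/mL G418, alongside this week's culture, wild type and a known kanMX strain. This will show whether Monday's failure came from dead cells or bad plates.
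3. Confirm the deletion by colony PCR, pairing a primer upstream of CLN3 with one inside kanMX, and check that the CLN3 coding sequence is absent. Resistance alone won't distinguish it from other kanMX strains.
4. Check that log-phase cells are visibly larger than wild type, then repeat the movies.

If this week's culture unexpectedly proves to be cln3, backcross it to look for a suppressor. Either way, freeze your own verified stock in 15% glycerol, and warn whoever else uses that plate.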